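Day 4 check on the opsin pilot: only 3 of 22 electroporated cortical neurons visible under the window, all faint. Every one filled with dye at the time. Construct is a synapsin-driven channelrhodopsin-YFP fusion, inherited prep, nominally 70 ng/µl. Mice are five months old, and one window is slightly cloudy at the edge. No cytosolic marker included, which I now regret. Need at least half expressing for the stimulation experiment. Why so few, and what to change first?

My best bet is that you're looking too early for a dim label. Synapsin is a modest promoter, and membrane-bound YFP is hard to see at the soma, so 3 of 22 may undercount expression. Reimage at days 10 to 14, using about 950 to 970 nm if on two-photon. For the next mouse, first add a cytosolic marker, such as CAG-tdTomato at 20 to 30 ng/µl.

The inherited DNA is next on my list. Dye enters much more easily than plasmid, so filling doesn't prove transfection. While waiting, measure the concentration, run a gel and sequence it. If doubtful, make a fresh endotoxin-free prep and use 100 ng/µl.

Third, cells may have filled and then died. If marked cells bleb or vanish within 48 hours, reduce the voltage by about 2 V and press less on the soma. Age is an unlikely explanation, and clouding at one window's edge only matters for cells beneath it.

The marker should separate these causes. Healthy red cells without YFP point to the opsin construct or detection, whereas few red cells point to delivery or survival. Anti-GFP staining of one pilot brain will reveal expression you missed live.

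If you're still below half at two weeks, move the opsin to CAG, or use Cre-dependent opsin AAV and electroporate Cre. Confirm light-evoked spiking before rejecting faint cells, as they may be usable.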